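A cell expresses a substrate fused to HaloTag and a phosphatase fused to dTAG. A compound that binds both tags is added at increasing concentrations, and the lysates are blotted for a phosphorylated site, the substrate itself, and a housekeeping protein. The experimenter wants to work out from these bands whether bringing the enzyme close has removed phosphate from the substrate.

Let A be substrate abundance, f the fraction phosphorylated at the site, and m the amount loaded. Within the linear range, phospho-signal P is proportional to mAf, the whole substrate signal T to mA, and housekeeping signal L to m.

The tempting ratio P/L therefore tracks Af. Halving the protein looks exactly like halving its phosphorylation. This matters because chloroalkane Halo-dTAG bridges can lower A dose-dependently with no detectable change in f. Separate the terms by calculating T/L for abundance and P/T for phosphorylation.

Next, establish cause. Recruited catalysis needs an active enzyme, so titrate the compound against matched levels of active phosphatase, inactive mutant, and tag alone. Accept a reduced P/T or a mobility shift only when it is confined to treated cells with active enzyme. A falling T/L throughout indicates compound-driven depletion.

Finally, failure may belong to the bridge. TFEB fades as a Halo fusion, yet the same phosphatase, PPP2CA, rapidly dephosphorylates it through the non-covalent bromoTAG-dTAG compound BDPIC. Change tags before enzymes, and validate each target afresh.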